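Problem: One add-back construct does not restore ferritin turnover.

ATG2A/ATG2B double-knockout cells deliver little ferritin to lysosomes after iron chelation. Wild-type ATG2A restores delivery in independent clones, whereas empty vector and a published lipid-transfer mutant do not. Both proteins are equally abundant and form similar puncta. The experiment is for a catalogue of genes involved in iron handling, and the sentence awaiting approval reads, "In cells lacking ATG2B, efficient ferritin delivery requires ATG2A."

A rushed review could wrongly hold this sentence back for liposome experiments that it does not need.

Such experiments matter when a mutant's failure to rescue is used to name lipid transfer as the required activity. ATG2A also tethers membranes, and limited in vitro evidence suggests that some transfer mutants are poor tethers. Normal abundance and puncta cannot exclude that, since a protein may arrive at one membrane and miss the other. A claim about transfer therefore needs evidence of intact tethering, such as a liposome capture titration against wild type.

Here, the sentence claims only that the protein is required. It rests on loss of delivery in the knockout and recovery with wild-type ATG2A. Whether the mutant has lost transfer, tethering or both makes no difference to that comparison.

Action: Analyse this as an ordinary knockout and rescue. Compare wild-type add-back with empty vector across the clones, show the expression controls, and list the mutant as not rescuing. Approve the sentence as written, with no tethering assay or caveat.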